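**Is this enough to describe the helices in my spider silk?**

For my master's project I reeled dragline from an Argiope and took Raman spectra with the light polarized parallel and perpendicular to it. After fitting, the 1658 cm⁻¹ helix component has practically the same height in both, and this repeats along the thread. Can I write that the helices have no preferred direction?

Equal heights arise either from disordered helices or from aligned α- and 3₁-helices whose opposite amide I polarizations cancel. Cancellation isn't established for every silk, so test yours. Fit both spectra jointly across 1150–1750 cm⁻¹, retaining relative intensities, and calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1266, 1241 and 1416 cm⁻¹. Clear polarization at 1266 and 1416 cm⁻¹ points to oriented helices. Don't trust 1241 cm⁻¹ alone, because β-sheets also contribute. Say "consistent with random" only if all three are also near zero with tight errors.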